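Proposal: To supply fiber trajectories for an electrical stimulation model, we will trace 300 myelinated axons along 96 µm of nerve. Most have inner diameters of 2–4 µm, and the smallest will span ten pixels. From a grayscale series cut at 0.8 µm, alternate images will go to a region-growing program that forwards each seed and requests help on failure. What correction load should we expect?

Review: Readers may question the resolution, but ten pixels across the smallest axon is adequate.

More consequential is the decision to economise on observations when each one supplies the starting guess for the next. Such guesses grow stale with distance, particularly when the object is small, and repairing them can consume the whole saving.

In this proposal, the guess is a seed carried 1.6 µm into a narrow axon. Minor bends, shape changes and alignment errors probably account for its missing. Anyone expecting half the images to bring half the corrections will underestimate the load substantially.

As a rough guide, the complete series needs 300 axons × 120 images × 0.05 stops, or 1,800 corrections. Alternate images would bring about 1.35 times that, around 2,400, where simple halving predicts 900. For axons under 4 µm, the rise in failures at each step outweighs the reduction in steps, even if only trajectories are wanted.

These planning figures have a narrow basis and count interruptions rather than hours, so confirm the rate on a short stretch. Please revise the paragraph to trace all 120 sections, with a provisional budget of 1,800 corrections.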